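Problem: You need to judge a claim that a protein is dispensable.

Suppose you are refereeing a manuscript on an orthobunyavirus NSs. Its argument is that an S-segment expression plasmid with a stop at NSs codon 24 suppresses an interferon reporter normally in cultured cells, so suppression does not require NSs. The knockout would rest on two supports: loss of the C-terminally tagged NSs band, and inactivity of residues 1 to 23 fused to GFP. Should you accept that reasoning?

Diagnosis: Neither support shows that the allele has lost its activity. Plasmid-expressed Puumala virus NSs with a stop at codon 21 passes both checks and still inhibits an interferon reporter at least as strongly as wild type. An orthobunyavirus protein might behave differently, but the authors' conclusion requires that it does.

Action: Ask for one reporter assay, repeated independently, containing wild type, empty vector, the exact codon 24 allele and a nearly identical allele that makes no NSs product, such as a stop at codon 2. The codon 24 allele must keep its downstream sequence and have nothing fused to its peptide. The new mutation should preserve the overlapping nucleoprotein's amino acids, and a blot should check for NSs products from downstream starts.

Interpretation: If the codon 24 allele suppresses more strongly than the no-product allele, it is an active truncation, regardless of the GFP fusion. If the no-product allele also suppresses normally, dispensability in this assay has real support.

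Recommend revision, with this comparison required and "knockout" changed to "truncation" in the meantime.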